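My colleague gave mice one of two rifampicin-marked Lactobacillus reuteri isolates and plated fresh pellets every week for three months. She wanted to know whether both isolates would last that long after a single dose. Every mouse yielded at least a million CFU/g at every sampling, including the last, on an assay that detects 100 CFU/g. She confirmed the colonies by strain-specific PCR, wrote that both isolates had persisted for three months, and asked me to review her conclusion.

Every mouse was still shedding far above the detection limit on the final day. Pellet counts can mislead about persistence when they turn negative and are read as clearance, because a strain can remain in the gut for weeks without appearing on fecal plates. Settling that requires plating separate gut segments at necropsy. Here there are no negative cultures to interpret, and the confirmed colonies show directly that both isolates remained. Her conclusion stands. She should plot the weekly counts and report persistence through three months as planned.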